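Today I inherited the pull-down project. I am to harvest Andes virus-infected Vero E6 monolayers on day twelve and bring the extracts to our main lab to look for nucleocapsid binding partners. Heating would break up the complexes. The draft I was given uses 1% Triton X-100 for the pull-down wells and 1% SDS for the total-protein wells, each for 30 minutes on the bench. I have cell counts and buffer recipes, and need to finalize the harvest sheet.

I should try 0.5% NP-40 for 30 minutes for both sets of wells, and keep everything contained until it is validated. The SDS tubes feel safest, but hantavirus-infected cells can remain infectious in that buffer without heat. Triton can fail too, however much it resembles NP-40. A quick check on free virus could falsely reassure me.

So I need real day-twelve monolayers, in triplicate at least, at my top cell count and lowest volume, with every buffer additive present. After lysis I will dilute and spin through 100-kDa filters twice, then give the retained material at least 7–9 days on fresh cells, plus another passage if possible. Looking for cell damage would miss infection, so I will read the supernatants by immunostained plaque assay.

What could fake a negative? Processing might lose virus, so saline-treated infected cells get identical handling. Micelles might linger, so processed uninfected lysate gets a small virus spike. Both must grow.

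Any positive treated replicate rules the recipe out. The NP-40 evidence is thin, so release rests on my own results and biosafety sign-off.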